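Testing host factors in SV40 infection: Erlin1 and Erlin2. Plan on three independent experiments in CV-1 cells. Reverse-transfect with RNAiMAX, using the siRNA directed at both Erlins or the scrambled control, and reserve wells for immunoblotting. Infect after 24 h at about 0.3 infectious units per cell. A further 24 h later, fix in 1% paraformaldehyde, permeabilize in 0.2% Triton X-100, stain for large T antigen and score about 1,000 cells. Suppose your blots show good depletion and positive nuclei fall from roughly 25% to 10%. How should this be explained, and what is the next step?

I start with what the stain reports: nuclei that have accumulated large T antigen. That requires uptake, transport to the ER, escape to the cytosol, nuclear entry and early gene expression, so a block anywhere would look the same. The control makes sense, since 0.3 infectious units per cell predicts about 26% positive cells. Falling to 10% means roughly a 60% loss of successful infection, well clear of saturation.

Could sick cells hide the signal? Scoring a percentage largely handles cell loss, and toxicity sufficient to more than halve infection would probably show in cell density or morphology, which I can check on the same coverslips.

What would I see if the Erlins were irrelevant? Most likely about 25% in both conditions, unless the siRNA also silenced something the virus needs. Neither the scrambled control nor the blot excludes that, and a single sequence can produce an effect this large. Still, the Erlins form an ER membrane complex involved in ER-associated degradation, machinery that SV40 exploits, so an on-target effect is the more economical explanation.

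I would read the result as evidence that the Erlins promote an early stage of infection, most plausibly ER escape. My next step would be rescue with siRNA-resistant Erlin1 or Erlin2, scoring expressing cells against a control plasmid, ideally alongside an independent siRNA. If infection recovers, I would locate the block by fractionation, expecting normal ER arrival but less cytosolic VP1.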